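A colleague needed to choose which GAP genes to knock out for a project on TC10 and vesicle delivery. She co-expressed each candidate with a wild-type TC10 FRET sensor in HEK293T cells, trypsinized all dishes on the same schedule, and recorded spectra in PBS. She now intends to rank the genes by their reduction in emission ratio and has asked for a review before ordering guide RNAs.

Most people would first rank these ratios against sensor alone, but that could discard the best knockout targets. Trypsinization itself can bring this sensor from almost maximal activity to baseline, where real GAPs look inert. Identical handling cannot recover the lost range.

Before ordering, she should repeat the measurement on attached monolayers. Sensor alone should read close to an active mutant and well above an inactive mutant, and p50RhoGAP should lower it. Only then should she shortlist genes that reduce the ratio. Her suspension protocol remains useful for detecting increases caused by GEFs.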